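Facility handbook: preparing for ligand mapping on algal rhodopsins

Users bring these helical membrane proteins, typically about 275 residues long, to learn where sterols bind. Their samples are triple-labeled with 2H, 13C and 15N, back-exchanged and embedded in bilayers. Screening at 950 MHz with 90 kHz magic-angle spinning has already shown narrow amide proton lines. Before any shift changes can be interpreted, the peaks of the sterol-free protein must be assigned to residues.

The customary route is to feed six carbon-matching 3D spectra to FLYA, but at this length it may place only about one residue in four. Shared amide positions leave the program unsure which carbons go together, and similar carbon shifts offer it several neighbors.

1. Put one additional pair of linking experiments in the original booking, because this can bring coverage to around half. Keep all of (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, as none is known to be dispensable.

2. Begin with (H)CANH and short pilots of the longer experiments to estimate their duration. Count the peaks too, since buried helices may resist back-exchange. No added dimension recovers an amide that is still deuterated or too mobile.

3. Choose one pair and record both halves. With adequate sensitivity, take 4D (H)COCANH and (H)(CO)CACONH, using nonuniform sampling if helpful. Each peak holds CO and CA together, for residue i or i−1 respectively, which removes the guesswork in grouping them. Alternatively, take 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which tie each amide directly to N(i−1) and N(i+1).

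4. Define all eight in the FLYA library. Set proton tolerance to 0.07 ppm, heteronuclear tolerance to 0.4 ppm, population to 50 and iterations to 15,000. Perform ten runs so that unstable answers show up.

5. Keep shifts reproduced in eight or more runs. To avoid inflating coverage, report only residues with at least two assigned backbone atoms that adjoin another such residue.

6. Plot coverage for different subsets of peak lists. The gain quoted above is thinly supported and may differ for helical proteins, so this is your own check. At the plateau, move to manual extension, as further acquisition is unlikely to repay its cost.

7. Confirm each stretch in the spectra, ideally the 4D pair, because a false assignment could misplace the binding site.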